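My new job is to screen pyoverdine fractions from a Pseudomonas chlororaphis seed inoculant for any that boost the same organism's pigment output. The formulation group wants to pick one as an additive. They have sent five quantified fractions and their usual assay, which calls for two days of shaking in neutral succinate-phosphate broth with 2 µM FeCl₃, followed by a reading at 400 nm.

I could discard an active fraction this way. Ferric chloride can leave untreated cells hungry for iron and strongly induced, so a fraction that delivers iron would score as a suppressor. I'll dispense fractions into iron-free broth, then add freshly dissolved, filtered ferrous sulfate to 2 µM. That can keep background synthesis off for both days, with no chelator. Each score will exclude the pigment I supplied. I can't assume this carries over to our species, so I'll run both salts and confirm that untreated ferrous cultures grow but stay nearly colorless.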